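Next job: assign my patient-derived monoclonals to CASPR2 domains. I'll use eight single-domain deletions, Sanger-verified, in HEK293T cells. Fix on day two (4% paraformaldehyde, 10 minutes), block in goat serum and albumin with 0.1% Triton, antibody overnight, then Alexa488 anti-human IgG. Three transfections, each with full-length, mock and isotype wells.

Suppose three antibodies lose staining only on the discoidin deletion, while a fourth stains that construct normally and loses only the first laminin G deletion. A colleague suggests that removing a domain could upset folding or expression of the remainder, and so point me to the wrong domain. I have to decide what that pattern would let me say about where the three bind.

The telling detail is that the fourth antibody stains the discoidin deletion normally. That construct is therefore expressed at a useful level, and its laminin G-dependent epitope, right beside the deletion, is intact. Triton gives the antibodies access to intracellular protein, so failure to reach the surface would not explain lost staining either.

For my colleague's explanation to hold, removing the discoidin domain would have to destroy a site elsewhere while sparing the fourth antibody's epitope. Yet the three antibodies tolerate deletion of every other domain, and one of those deletions should have removed any such site directly. The reciprocal pattern leaves little room for an indirect folding effect.

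I can assign the three antibodies to the discoidin domain, and the fourth to the first laminin G domain. This is mapping at domain resolution, so the three need not share identical contact residues. I will report them as discoidin-directed, showing the fourth antibody's staining alongside as the control for that construct.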